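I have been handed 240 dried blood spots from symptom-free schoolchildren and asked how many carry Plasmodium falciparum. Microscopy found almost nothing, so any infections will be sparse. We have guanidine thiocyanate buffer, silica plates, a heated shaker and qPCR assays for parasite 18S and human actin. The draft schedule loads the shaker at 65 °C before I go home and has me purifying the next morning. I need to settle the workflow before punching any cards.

I should lyse for one hour at 65 °C, then bind, wash and elute straight away. If the day runs out, the punches can wait dry.

The evening start appeals because longer lysis ought to free more DNA. But overnight in this hot buffer, sparse parasite DNA can become undetectable while human DNA recovery improves. I would see excellent actin and call infected children negative. Nobody knows the mechanism, so I cannot argue that a short amplicon will be safe.

Each batch therefore gets a blank and a spot at about 2,000 parasites/mL. If that positive fails, I will distrust the batch's negatives whatever actin says.

The evidence is from cultured parasites in one laboratory, and the time when loss starts is uncertain, so I need to validate this on our cards. Before adopting any change, I will compare it with one hour, using at least three low-density spots per condition and duplicate reactions. Assuming efficient amplification, relative recovery is about 2^(reference Ct − new Ct), calculated from 18S.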